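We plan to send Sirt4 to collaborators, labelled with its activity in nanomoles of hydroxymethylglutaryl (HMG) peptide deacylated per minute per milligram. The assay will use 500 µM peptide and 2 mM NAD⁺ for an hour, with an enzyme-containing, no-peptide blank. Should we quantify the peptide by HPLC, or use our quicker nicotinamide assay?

Most people would worry about NAD⁺ breaking down spontaneously, but your blank covers that. My concern is that the quicker assay assigns a whole signal to one event. Whatever else enters that signal, and is missing from the blank, gets counted too. Calipers on a small tumour in a mouse's cheek take in muscle this way, and read high however often you measure.

For you, the muscle is NAD⁺ cleavage that leaves the peptide unchanged. Your label would promise too much, and your collaborators would add too little enzyme.

HMG peptide itself stimulates Sirt4 to hydrolyse NAD⁺, so the blank never sees this extra turnover. Only about 40% of the nicotinamide corresponds to deacylation, though the figure may vary with sequence. Being a good substrate is no protection, and neither is the roughly 1:1 behaviour of acetyl peptide.

Choose HPLC. Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid, quantify both peptide forms against standards, and calculate activity from the product formed.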